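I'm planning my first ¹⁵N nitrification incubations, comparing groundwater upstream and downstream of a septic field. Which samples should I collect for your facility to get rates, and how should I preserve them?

Collect a time series for ¹⁵N in nitrite plus nitrate, with matching concentrations and ammonium enrichment. I'm an AI assistant without a facility, so confirm volumes and accepted enrichment with your receiving lab.

1. Sample ideally three wells on each side, pumping slowly until oxygen, pH and conductivity stabilize. Save unspiked water for natural abundance.
2. Measure ammonium and nitrate first, because a septic plume can dilute both your tracer and its product.
3. Overflow glass bottles and seal without headspace to retain field oxygen. Allow three per well per time point, plus a filtered control.
4. Add ¹⁵N ammonium at about 10% of ambient. Where it is barely detectable, add 0.5 to 1 µM and report potential rates.
5. Incubate in darkness at groundwater temperature, sacrificing bottles immediately after spiking and at about 12, 24 and 48 hours. Check oxygen each time.
6. Filter at 0.2 µm, saving about 30 mL for nitrite plus nitrate isotopes, 20 mL for concentrations and, at the first and last times, 100 mL for ammonium isotopes.
7. Freeze promptly at −20 °C in plastic with expansion room, and ship frozen. Don't acidify the nitrite plus nitrate samples, since that loses labeled nitrite.

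The rate is the slope of excess ¹⁵N product concentration divided by ammonium's labeled fraction averaged over the incubation. Using only the starting fraction could create a modest false difference between sides if newly released ammonium dilutes the label faster on one. Pilot one well per side to check timing, and keep natural abundance samples away from tracer equipment.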